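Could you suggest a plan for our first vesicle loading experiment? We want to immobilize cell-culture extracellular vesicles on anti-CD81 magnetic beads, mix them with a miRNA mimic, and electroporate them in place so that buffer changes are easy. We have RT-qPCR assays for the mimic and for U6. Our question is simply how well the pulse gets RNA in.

The usual approach is to wash, digest with RNase, and call the remainder cargo, but that remainder includes mimic stuck to the beads. With HEK-293 vesicles on anti-CD81 polystyrene, this background makes electroporation look inefficient, so plan for it in yours.

Pretreat the loaded capture beads with 25 µg/mL poly(A) in electroporation buffer for 5 minutes at room temperature, and only then add mimic. Retain RNase after pulsing. Process unpulsed tubes identically, with and without poly(A). Expect the blocked one to read lower, and if so, keep blocking and use it as your baseline for U6-normalized loading.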